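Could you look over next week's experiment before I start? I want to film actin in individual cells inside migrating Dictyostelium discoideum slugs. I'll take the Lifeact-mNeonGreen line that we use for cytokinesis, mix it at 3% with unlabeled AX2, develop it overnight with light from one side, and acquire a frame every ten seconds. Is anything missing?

You're borrowing a probe proven in dividing cells for differentiated ones, in a design where most cells are meant to be dark. A change in protein turnover can strip out a reporter, and deliberate dilution hides the evidence.

A handful of glowing cells would look like your intended 3%, yet might be unusual survivors among many faded ones. You could miss faint actin structures and describe an atypical subset.

Lifeact-mNeonGreen can dim markedly in slugs, probably because the fluorophore's free C-terminus invites degradation. Results elsewhere are mixed, so first develop your line undiluted and examine whole slugs. Meanwhile, make mNeonGreen-linker-Lifeact, which preserves the signal better. The yellow protein Achilles is the alternative when a tag must come last, and a useful control, though untested with Lifeact. With matched vectors, promoters and settings, compare slug brightness relative to growing cells in about ten slugs each. Dilute to 3% only once you have a line that stays bright.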